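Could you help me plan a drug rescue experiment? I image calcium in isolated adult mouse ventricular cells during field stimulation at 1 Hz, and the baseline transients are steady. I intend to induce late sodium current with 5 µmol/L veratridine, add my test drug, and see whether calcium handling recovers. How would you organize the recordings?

A quick run at that dose could label a good drug ineffective, because the cells would probably be irreversibly overloaded before it arrived. In beating cells, a little persistent sodium entry builds up and drives calcium loading through sodium/calcium exchange. Doses based on channel potency can therefore be at least a hundredfold too high.

Begin around 20 nmol/L and expect transients between stimuli within minutes. Step down if hypercontracture develops, or edge upward if the rhythm stays regular. This starting value has a narrow evidence base, so confirm that your dose sustains events and keeps cells alive throughout.

Next, follow each cell through baseline, veratridine, added drug, and drug withdrawal with veratridine still present. Allow over two minutes per treatment and film the last 50 seconds continuously at 20 Hz or faster. Count peaks that miss the logged stimuli. Suppression equals 1 − (mean count with both agents)/(mean count with veratridine only).

Check that events rebound on withdrawal and fall with 50 µmol/L lidocaine, and test your drug by itself. Establishing its mechanism requires separate current measurements.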